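The linker 1,3-diaminopropane has two reactive ends, each meant to grip a polymer chain. Add a large excess, and the resulting plastic softens at a lower temperature. Many linkers attach at one end only, then probably curl into rings that waste attachment sites. Nitrogen analysis can still look correct.

The general point is that oversupply can divert building material into the wrong structure, while a test of composition reassures you. Carry that over to a ceramic.

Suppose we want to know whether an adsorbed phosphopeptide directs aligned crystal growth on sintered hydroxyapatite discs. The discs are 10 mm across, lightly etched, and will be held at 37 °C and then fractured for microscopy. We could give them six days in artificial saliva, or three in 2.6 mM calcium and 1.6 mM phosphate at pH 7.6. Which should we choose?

The second option buys speed with surplus reactant, which gives a rival reaction its opening. The dissolved ions are our linker, and disordered crystals are our useless rings. Even diffraction could reassure us falsely, as nitrogen does, by reporting hydroxyapatite.

On enamel, such a buffer can leave coated and uncoated surfaces equally disordered, even with trace fluoride, probably through spontaneous precipitation. On ceramic that is a suspicion, but it could cost us a good peptide.

So choose the saliva, renew it daily, and wait about six days before passing judgement. Run uncoated discs too, and keep the concentrated buffer only as a comparison arm. If the suspicion is right and the peptide works, fracture faces should show aligned growth on coated discs in saliva, and jumbled deposits on all discs in the buffer.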